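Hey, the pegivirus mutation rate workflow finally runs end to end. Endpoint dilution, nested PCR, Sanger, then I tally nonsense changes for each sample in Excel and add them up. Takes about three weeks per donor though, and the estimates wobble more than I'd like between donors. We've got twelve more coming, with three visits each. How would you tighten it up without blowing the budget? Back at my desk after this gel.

The wobble is probably mostly counting noise, because stops are rare. Ten events give a 95% interval of roughly half to double the estimate. Put exact Poisson intervals on your existing donors first, and if the scatter fits those, you need more events or more pooling.

- Make the pooled rate your main result. Use 3 × independent stops / total nonsense opportunities screened, using each donor's consensus, and check for extra donor variation with a quasi-Poisson model.
- Replace Excel with a script that counts both and flags repeated stops. Stop-bearing genomes can persist, so adding up samples can count one mutation several times. Pool each donor's visits and count each position and substitution once, keeping every genome in the denominator and reporting the raw count too. Screen for editing hotspots first and analyse any separately, since repeats there can be independent.
- Titrate each cDNA once, then run full plates at about 30% positive wells, overlapping donors to save time.
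- Price barcoded, pooled nanopore or Illumina sequencing of your endpoint amplicons. With several Sanger reads per amplicon it is often cheaper, and allows longer targets. Validate it on one finished donor.
- Run a transcript of known sequence through the workflow, because reverse transcription errors survive endpoint dilution and can rival your signal.

I'd start with one visit from each of the twelve, then spend what's left on further visits. If endpoint PCR remains the bottleneck, pilot UMI-tagged cDNA sequencing on high-titre samples, which gives far more genomes but still needs that control. At that depth stops recur independently, so don't merge repeats automatically.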